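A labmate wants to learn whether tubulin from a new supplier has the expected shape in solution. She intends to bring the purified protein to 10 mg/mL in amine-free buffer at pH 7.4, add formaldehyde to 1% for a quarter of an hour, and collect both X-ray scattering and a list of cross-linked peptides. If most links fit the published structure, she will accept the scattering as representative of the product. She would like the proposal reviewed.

Her acceptance rule could blame the supplier for damage done at the bench. Purified tubulin aggregates within ten minutes in 1% formaldehyde, raising its apparent size while most links can still fit. She should substitute 10 mM BS³, or bis(sulfosuccinimidyl)suberate, freshly prepared in her buffer. That cross-linker leaves tubulin scattering at this concentration practically unchanged for an hour. Within that hour she should quench with 20 mM Tris-HCl, pH 8. I recommend proceeding with this substitution and making agreement with untreated tubulin's scattering curve the acceptance rule.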